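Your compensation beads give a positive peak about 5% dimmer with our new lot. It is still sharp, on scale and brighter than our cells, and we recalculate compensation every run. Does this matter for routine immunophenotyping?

No, a 5% drop doesn't matter here, and you can carry on with the new lot. Compensation depends on the ratio of a fluorochrome's signal in the spillover detector to that in its primary detector, after subtracting background. Slightly dimmer beads reduce both proportionally, so the matrix should be essentially unchanged.

Your controls already meet the important requirements by being sharp, on scale and brighter than your cells. There is no need to adjust voltages or antibody amounts to restore the old peak position.

If the negative beads come separately, use those supplied with the new lot so that autofluorescence matches, and note the lot change in your QC log. It would only need another look if a marker on your cells became brighter than its bead control, in which case single-stained cells are a good substitute for that channel.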